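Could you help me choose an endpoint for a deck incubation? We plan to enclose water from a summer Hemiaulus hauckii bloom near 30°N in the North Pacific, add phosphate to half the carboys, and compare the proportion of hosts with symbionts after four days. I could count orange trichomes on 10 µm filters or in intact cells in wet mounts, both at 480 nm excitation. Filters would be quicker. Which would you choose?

The symbiont in these blooms can fluoresce red and be invisible on filters, and most intact cells conceal it on glass too. Either option could therefore show empty hosts when nearly all are occupied. The observations behind this are informal and the cause is unknown. Orange symbionts in other hosts would not validate your zeros.

I would use wet mounts, but crush the cells.

1. At the start, split a fresh sample and score about 30–50 cells from several chains each way: on filters, intact on glass and crushed. Try green excitation on the filters if you have it.

2. To crush, press live cells slightly and tease out their contents. Search for trichomes with heterocysts of any colour, using transmitted light and epifluorescence that passes red. Call a cell negative only after dispersal.

3. On day four, score live cells from every carboy before adding fixative. Divide positives by cells scored.

Unless crushing reveals nothing extra in either treatment, base the comparison on crushed cells, with carboys as your replicates.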